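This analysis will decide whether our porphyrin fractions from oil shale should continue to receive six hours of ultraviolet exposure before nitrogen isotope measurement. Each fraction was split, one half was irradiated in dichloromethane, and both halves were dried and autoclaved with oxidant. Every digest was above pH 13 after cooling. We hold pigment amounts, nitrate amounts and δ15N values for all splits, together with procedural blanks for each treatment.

Poor recovery without irradiation can be misleading when a persulfate reagent contains little base, because persulfate consumes hydroxide as it decomposes. In that case the recipe needs attention before the pigment is blamed. These digests all finished above pH 13, so base remained in ample supply, and we will read the paired comparison at face value.

1. We will calculate each yield as (moles of nitrate − moles of blank)/(4 × moles of pigment). Each treatment will use its own blank, since the irradiation solvent can add nitrogen.
2. We will correct δ15N for the blank by mass balance.
3. For each fraction, we will subtract the unirradiated yield and δ15N from the irradiated values, and report the mean differences with confidence intervals.

Higher recovery after exposure will be taken as a real benefit of the pretreatment for this material, and the step will stay. It will also stay if the isotope values differ or the comparison is inconclusive. We will drop it only if both yield and δ15N agree within analytical precision.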